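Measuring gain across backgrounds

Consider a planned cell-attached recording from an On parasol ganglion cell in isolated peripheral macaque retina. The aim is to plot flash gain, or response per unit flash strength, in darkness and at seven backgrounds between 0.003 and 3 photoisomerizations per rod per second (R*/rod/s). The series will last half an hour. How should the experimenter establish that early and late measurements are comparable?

A stability check needs a condition in which a healthy cell repeats its answer. In this macaque preparation, On parasol gain peaks near 0.01 R*/rod/s and is slightly lower in darkness, and background exposure narrows the difference. A return to darkness can therefore register light history as drift. Gain near 0.05 R*/rod/s is reproducible and provides a workable reference, though its superiority for detecting drift is unproven.

Choose a dark-adapted cell that averages 4–5 spikes per flash of 0.001–0.002 R*/rod. Give 10 ms flashes at one per second, setting their strength to evoke similar responses on each background, well short of saturation. Calculate gain as (response − preflash baseline) / flash strength. Return periodically to 0.05 R*/rod/s and compare visits. Gain there settles within seconds, although baseline firing takes minutes.

Because this curve includes darkness, check that point in fresh tissue. Dark responses are not linear in flash strength, so hold two or three strengths fixed. Measure them before and after half an hour of darkness. Then record the reference, the background series, the reference again, and darkness again.

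Interpret only changes that exceed trial variability. When neither measure changes, darkness is an adequate reference for the protocol. When the reference changes, or dark gain changes before exposure, suspect drift or incomplete recovery, retest after a wait, and exclude data that remain shifted. When dark gain alone changes after exposure, first try acquiring all dark responses at the outset, normalizing to them, and following drift with the dim reference.

A student may ask, "What produces the dip, and would the procedure change if that explanation were wrong?" A nonlinear stage that suppresses responses until dim light relieves it is one candidate. The procedure rests on how gain behaves and holds whatever the mechanism. Use the dim reference, and test the dark point before plotting it.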